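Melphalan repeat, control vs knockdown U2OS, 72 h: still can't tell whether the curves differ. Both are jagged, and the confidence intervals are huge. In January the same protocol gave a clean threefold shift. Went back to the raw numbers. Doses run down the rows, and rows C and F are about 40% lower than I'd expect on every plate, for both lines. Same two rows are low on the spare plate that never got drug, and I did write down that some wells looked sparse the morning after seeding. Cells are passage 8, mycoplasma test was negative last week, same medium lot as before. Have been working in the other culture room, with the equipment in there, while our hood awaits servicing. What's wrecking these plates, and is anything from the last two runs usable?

My best bet is the multichannel pipette in the other culture room, with two channels underdelivering when you seed. If you fill column by column, each channel serves one row, so poor seals on the third and sixth would shortchange C and F on every plate. The untreated plate and the sparse wells put the problem before drug addition, and because doses run down the rows, it looks like a jagged dose response.

To check, draw up dyed water with your usual tips and compare the levels, then weigh a few dispenses from each channel (100 µL should weigh 100 mg). A 40% shortfall will be obvious. If reseating the tips or using the manufacturer's own cures it, the problem is tip fit. Otherwise, it probably needs new seals or cleaning. If all eight agree, check any aspirator manifold used after seeding, which could be stripping cells from those rows.

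The last two runs are probably usable as supporting evidence. Exclude C and F from every plate for both lines, record why, and refit each run, provided the other six rows are even on the spare plate. Don't scale the low rows up, since density affects both growth and drug response. If either held your untreated controls, you'll need to renormalize to unaffected untreated wells or a clearly inactive dose. Also check whether that pipette made the dilutions. Adding drug column by column would only affect the same two rows, but serial transfers through bad channels would carry errors into other doses, and I wouldn't trust those IC50s. A threefold shift may well reappear, unless the missing doses sit on the steep part of the curves.

Either way, do one clean repeat with your January pipette or another you've checked, remixing the suspension as you seed and making up the melphalan just before use. Look over every row the next morning, and reseed if any are sparse.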